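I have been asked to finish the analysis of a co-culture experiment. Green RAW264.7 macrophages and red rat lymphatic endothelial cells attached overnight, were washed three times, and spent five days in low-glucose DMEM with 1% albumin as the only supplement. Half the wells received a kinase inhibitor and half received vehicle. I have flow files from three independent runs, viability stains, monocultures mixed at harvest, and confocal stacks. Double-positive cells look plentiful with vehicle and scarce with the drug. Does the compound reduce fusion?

Before interpreting a low count, I should ask whether these cells had a fair chance to fuse. Co-cultures left in serum-rich growth medium make so few hybrids that an inhibitor has almost nothing to lower. If these had stayed in 10% fetal bovine serum, I would want the experiment repeated without it. But they were washed and held for five days with albumin alone, and the vehicle wells have a clear signal. Serum cannot explain the difference, so the ordinary comparison with vehicle is right.

I will gate live single cells identically in both groups. For each well, I will divide the double-positive count by the count of all red cells and multiply by 100, then subtract the background from the monocultures mixed at harvest. Next I will average the wells within each run and compare drug with vehicle, paired by run.

As usual, I will check that the compound has not simply killed either partner. I will also search the stacks for shared cytoplasmic labels and multiple intact nuclei, since engulfment produces double-positive cells too. If those checks hold, I will report reduced fusion under these culture conditions.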